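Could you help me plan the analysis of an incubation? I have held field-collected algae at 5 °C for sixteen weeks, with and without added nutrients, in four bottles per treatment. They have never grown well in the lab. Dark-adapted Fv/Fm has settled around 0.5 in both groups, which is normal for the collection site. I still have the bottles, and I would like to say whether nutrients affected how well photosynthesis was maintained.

Your numbers come from flashing dark-adapted cells and dividing the fluorescence rise by its peak. Any remaining responsive photosystem II can produce that rise, so old samples can match field values even when sustained electron flow is undetectable. I would first establish whether there is any photosynthesis to compare.

1. Give every sample an identical dark period of five minutes or more, read Fv/Fm, and run a rapid light curve. Try nine 20-second steps, reaching saturation for fresh algae.
2. From fluorescence F and the pulse maximum Fm′ at irradiance E, calculate relative electron transport as rETR = 0.5 × E × (Fm′ − F)/Fm′.
3. Fit responding samples to rETR = E/(aE² + bE + c). Their maximum is 1/(b + 2√(ac)).
4. If curves are flat, check the fluorometer against a filtered blank and active algae.

Compare nutrient effects only where transport is measurable. For earlier dates without curves, report just that variable fluorescence remained detectable. Unresponsive bottles could be dormant, so retest them over at least a week in favourable conditions.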